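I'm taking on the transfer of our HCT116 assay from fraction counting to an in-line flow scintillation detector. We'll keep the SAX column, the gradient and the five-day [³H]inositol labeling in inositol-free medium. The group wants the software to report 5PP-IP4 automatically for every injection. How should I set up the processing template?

The tempting template names a peak by retention time and exports its area. But a flow detector sees only tritium, just as the vial counter does. In HCT116, the peak matching 5PP-IP4 shrinks sharply without IP6K1 and IP6K2, yet part survives, and changing detectors won't remove it. It is probably an IP5 isomer, but I have no identification to justify naming it.

The template therefore needs a double-knockout reference labeled alongside wild type. I'll accept that reference if IP7 and IP8 are below detection and IP6 and the major IP5 match wild type.

Next I'll inject radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 to confirm that they stay resolved through the flow cell and line up with separate sample peaks. The software mustn't merge them, because the minor IP5 climbs in the knockout and would offset the decline.

I'll scale areas to lipid counts and subtract knockout from wild type. The export will list three quantities: the neighboring IP5, any unidentified remnant, and the net IP6K-dependent difference.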